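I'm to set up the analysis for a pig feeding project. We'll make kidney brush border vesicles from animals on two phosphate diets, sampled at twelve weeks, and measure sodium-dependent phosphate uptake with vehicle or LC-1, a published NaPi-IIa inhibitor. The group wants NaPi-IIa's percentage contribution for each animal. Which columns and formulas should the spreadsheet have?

The obvious formula turns one compound's effect into one protein's contribution. But similar targets often respond to the same chemistry, and their losses get pooled. I remember that peroxide, used to bridge two cysteines in an ion channel, can also cut the current through just one of them, making the bridge seem more important than it is.

My extra targets would be NaPi-IIb and IIc. If they're active, I'd inflate NaPi-IIa and might credit it with their response to diet.

In human vesicles, LC-1 blocks all three of these SLC34 transporters and overstates NaPi-IIa by around 20–40 percentage points. In mice it hardly matters, so for pigs I have only a suspicion. I'll request a parallel arm with the selective inhibitor BAY-767, titrations of both up to 100 µM, and a selectivity check on the expressed pig transporters. A gap between the plateaus should then reveal any NaPi-IIb/c contribution. The sheet needs sodium-dependent uptake for vehicle (V), BAY-767 (S) and LC-1 (P), with (V − S)/V for NaPi-IIa, (S − P)/V for NaPi-IIb/c and P/V for the rest, each multiplied by 100.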